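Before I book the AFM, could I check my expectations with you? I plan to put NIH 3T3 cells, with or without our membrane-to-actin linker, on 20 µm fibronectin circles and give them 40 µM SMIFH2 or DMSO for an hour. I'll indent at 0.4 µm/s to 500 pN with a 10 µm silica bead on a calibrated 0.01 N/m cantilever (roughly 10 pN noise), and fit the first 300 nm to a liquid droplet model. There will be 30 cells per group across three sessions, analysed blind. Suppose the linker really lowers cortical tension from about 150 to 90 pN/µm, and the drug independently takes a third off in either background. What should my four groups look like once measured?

Taking a third off each background gives me true tensions of 150, 100, 90 and 60 pN/µm, so I first wonder whether the softest group would hit a measurement floor and hide the drug effect. A commonly used droplet expression is F = 4πT(1 + Rbead/Rcell)δ. With a 5 µm bead radius and a cell radius of roughly 10 µm, 60 pN/µm gives about 340 pN at 300 nm, against 510 pN for the linker alone. Both forces, and their difference, are far above 10 pN noise. Tension would have to fall roughly another tenfold before detection became difficult, and even a model with a severalfold smaller prefactor leaves room.

At the stiff end, I notice that the same expression puts the 500 pN trigger at roughly 180 nm for control cells, and at 265–295 nm for the middle groups. Some curves may therefore stop short of 300 nm. Since the model is linear in indentation, a shorter range gives the same tension with ample signal. I would fit only the recorded approach, after subtracting cantilever deflection, and either use a common shorter window or raise the trigger to about 1 nN.

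I also consider that SMIFH2 can inhibit myosins as well as formins at this concentration. That limits any claim about formins specifically, but it doesn't change the numbers when the drug's effect is given as a third.

I expect group means near 150 pN/µm for control with DMSO, 100 for control with SMIFH2, 90 for linker with DMSO and 60 for linker with SMIFH2. Individual cells will overlap, and the two middle groups may be indistinguishable, but the drug effect should be visible in both backgrounds. The drops of 50 and 30 pN/µm are the same proportional change, so I would test independence on log-transformed tensions and go ahead with the booking.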